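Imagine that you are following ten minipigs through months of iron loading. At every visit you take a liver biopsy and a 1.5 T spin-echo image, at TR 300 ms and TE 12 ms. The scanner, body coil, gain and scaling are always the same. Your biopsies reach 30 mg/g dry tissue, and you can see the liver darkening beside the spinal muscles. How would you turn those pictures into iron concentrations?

Nothing in the setup changes between visits. So although you may want to divide liver by muscle, there is hardly any scanner variation to remove, and you inherit the muscle's fluctuations. That bargain is poorest at short TR with iron under roughly 34 mg/g. Muscle tends to help only near TR 1200 ms, and then slightly.

Take the plain liver mean, S, fit ln(iron) = a + b × S, and exponentiate to predict. The evidence is narrow, so fit the ratio too, and see which leaves tighter residuals.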